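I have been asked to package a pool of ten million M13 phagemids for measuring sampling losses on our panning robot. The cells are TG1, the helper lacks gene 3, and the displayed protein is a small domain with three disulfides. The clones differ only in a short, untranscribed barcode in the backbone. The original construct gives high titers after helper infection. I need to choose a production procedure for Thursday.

Can I trust the original construct as a guide? That becomes risky when a library encodes heavily randomized proteins, because some may harm the host and possibly spread among producers through F pili. Yields can then drop by logs, which would justify electroporating the pool into F-negative cells carrying helper DNA. My barcodes are not expressed, though. Every clone makes the same protein, which already packages well, so there are no harmful protein variants to spread. I will superinfect the TG1 culture as usual and titer the supernatant before loading the robot.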